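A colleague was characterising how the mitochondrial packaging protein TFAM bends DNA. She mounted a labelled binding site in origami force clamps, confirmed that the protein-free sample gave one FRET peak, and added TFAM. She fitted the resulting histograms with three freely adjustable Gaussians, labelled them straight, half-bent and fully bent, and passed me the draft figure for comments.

Protein and origami together can generate mid-range FRET that neither produces alone, so her blank and fit cannot establish a half-bent state. She should add TFAM to the same labelled site without origami, keeping conditions identical. If the middle peak disappears, yet recurs on origami across sequences, proteins and forces down to zero, she should fix its area using well-resolved normalised histograms and label it background. Bending is then A_bent/(A_bent + A_unbent). If the free site retains it, or force changes it systematically, it needs investigating with its area unconstrained.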